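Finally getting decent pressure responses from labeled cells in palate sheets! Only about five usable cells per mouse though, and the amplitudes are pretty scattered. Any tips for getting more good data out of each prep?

Five good cells per mouse is a workable yield, and I would tackle the scatter first, since much of it usually comes from the stimulus. Define zero at first contact for each cell, keep probe size, angle and speed fixed, and give a series of increasing steps, 30 to 60 seconds apart. Threshold or half-maximal displacement generally compares better across cells than peak amplitude. Anchor the sheet firmly, because any slack absorbs part of the step.

To find the source of the scatter, repeat one midrange step three times. Erratic responses within a cell suggest probe drift or tissue movement, while a steady decline suggests rundown or damage, calling for gentler steps and longer rests. Consistent responses that differ between cells point to depth, indicator level or real biology. Subtract local background before calculating ΔF/F, and finish with high potassium (about 50 to 70 mM, replacing sodium) to check viability and provide a reference response.

For yield, map the sheet at low magnification to find Merkel cell clusters, both in the rugae and in the flat palate behind them, which is easier to keep in focus. Cut it into two or three pieces and keep the spares in oxygenated saline at room temperature, so that one potassium application doesn't end the day. Use the shortest dispase treatment that peels cleanly, and look at the leftover connective tissue once for labeled cells, as you may be leaving some behind. A broader probe can recruit a whole cluster at once, though each cell's stimulus is less well defined.

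Fix a few imaged sheets and stain for K8 or K20 if you haven't already, because labeled non-Merkel cells also respond to pressure, often more strongly, and would widen the spread. Do this first if your driver is Atoh1-CreERT2, which can label mostly non-Merkel cells in palate. If many labeled cells are negative, switch to VGLUT3-Cre, since extra tamoxifen is only worth trying when labeling is sparse but specific.

Set inclusion rules in advance, taking single cell bodies about 10 µm wide and excluding irregular patches, and keep healthy nonresponders in the dataset. Analyze with mouse as the unit or use a mixed model; at five cells each, another mouse often adds more power than a few more cells.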